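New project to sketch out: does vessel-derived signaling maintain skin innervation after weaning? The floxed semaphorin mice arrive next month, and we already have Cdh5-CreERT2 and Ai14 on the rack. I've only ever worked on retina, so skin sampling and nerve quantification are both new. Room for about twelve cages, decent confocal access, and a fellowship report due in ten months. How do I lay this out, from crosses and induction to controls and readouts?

Cdh5-CreERT2 also recombines in skin perineurium, the VE-cadherin-positive nerve sheath, which can influence branching. If those cells express your semaphorin and lose it, report any phenotype as a requirement in Cdh5-expressing cells. Calling it vessel-derived would need a driver verified to spare perineurium.

I'd aim for one well-controlled cohort, induced at weaning and collected six weeks later. Cross the floxed mice to Cdh5-CreERT2, then backcross to flox/flox. That gives one quarter knockouts and one quarter Cre-negative flox/flox littermates, with tissue around month seven or eight, allowing for quarantine. Use four cages for breeding and eight for holding, aiming for eight to ten mice per genotype across both sexes.

Start Cdh5-CreERT2 by Ai14 now to check skin recombination, practice staining and provide Cre-only controls. Perineurial labeling may vary with site and dose, so check single confocal planes for tomato-positive, CD31-negative tubes around neurofilament-positive bundles, and probe them for your semaphorin. Give all groups tamoxifen, typically 75 mg/kg intraperitoneally for five days. Confirm semaphorin loss in sorted skin endothelium, because Ai14 recombines more readily than most alleles. CD31 sorting discards perineurium, so check that in situ.

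Make intraepidermal nerve fiber density in plantar hind paw your primary readout. Always sample the same site, fix in Zamboni's for two to four hours, cryoprotect in 30% sucrose and cut 50 µm sections perpendicular to the surface. Stain for PGP9.5 and collagen IV, then count basement membrane crossings per millimeter, blind, averaging four sections per mouse.

For nerve and vessel alignment, add split-ear whole mounts stained for TUJ1 and CD31, which handle much like retina and also reveal vascular changes. Run von Frey before collection and bank lumbar ganglia to check for neuron loss. Nerves are still growing at weaning, so follow any phenotype with induction at eight weeks to test maintenance specifically.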